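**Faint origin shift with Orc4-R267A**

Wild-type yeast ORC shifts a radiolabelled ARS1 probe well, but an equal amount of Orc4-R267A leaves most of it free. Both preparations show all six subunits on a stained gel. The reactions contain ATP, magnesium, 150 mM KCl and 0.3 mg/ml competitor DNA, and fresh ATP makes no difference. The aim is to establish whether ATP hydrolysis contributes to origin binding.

**Likely cause.** This behaviour is expected even from a good preparation. Besides blocking hydrolysis, the arginine-finger substitution removes ATP-stimulated binding under these conditions. Wild type gains about sevenfold from ATP, whereas the mutant stays near the nucleotide-free level. Its reputation for normal binding rests on footprinting with less salt and competitor.

**What to do.**

1. Answer the hydrolysis question with wild-type ORC, comparing ATP against ATPγS. Expect similar binding. The analogue is slowly hydrolysed, so measure turnover if incubations are long.
2. Run the mutant and wild type side by side with ATP, ATPγS and no nucleotide. Clear residual ATP from the last set with apyrase before ORC goes in.
3. Add an Orc1 Walker A mutant and a probe whose ORC site is disrupted. R267A should remain sequence-specific but bind about as weakly as the Walker A protein.
4. Quantify the single-ORC band as shifted/(shifted + free), setting wild type with ATP on the same gel to 1.
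5. For each protein, divide the value with ATP by the value without. Provided binding is below saturation, a result near one indicates lost stimulation.
6. Compare the two ways of blocking hydrolysis. If wild type binds with ATPγS while the mutant fails, do not report that binding requires hydrolysis.
7. If you go on to helicase loading, vary ORC concentration and salt, covering 250–350 mM potassium glutamate. Permissive conditions, and possibly dense DNA on beads, can hide weak binding.

**Limits.** The yeast evidence covers one origin, although the analogous human mutation agrees. Salt and competitor probably explain the footprinting discrepancy, but assay format may contribute. You can repeat these controls in milder buffer to see whether the mutant is usable there. Matching ATP and ATPγS bands do not prove matching dissociation rates. Once Cdc6 or Mcm2–7 is present, ATPγS inhibits them too and cannot single out ORC.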